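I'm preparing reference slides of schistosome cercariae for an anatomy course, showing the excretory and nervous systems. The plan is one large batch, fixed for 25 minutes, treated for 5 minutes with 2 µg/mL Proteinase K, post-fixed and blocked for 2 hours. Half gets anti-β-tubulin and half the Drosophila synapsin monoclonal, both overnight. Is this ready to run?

You are sending two different targets through one erosive step. Such steps tend to take the most fragile material first, so success with one target says little about the other. Ribosome researchers see this when cell lysis and centrifugation shake a weakly bound RNA loose. The ribosomes look excellent, and the RNA seems to have had nothing to do with them.

Your flame cells are the ribosomes here. They stay bright after a digestion that often removes all neural tubulin labeling. Synapsin staining suffers as well, probably because Proteinase K chews up the epitope. Your students would see a fine excretory system and little nervous system, and you might blame penetration and digest the next batch harder.

Split the animals before fixation. Keep your plan for the flame cell slides, but give the synapsin half no protease. Mix that suspension vigorously with an equal volume of 8% formaldehyde in artificial pond water and leave it for 2 hours. Rinse in PBS with 0.3% Triton X-100, treat with 1% SDS in PBS for 20 minutes, then rinse, block and stain. Before mounting the whole set, check a few for the cephalic neuropil, head cords and paired tail cords.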